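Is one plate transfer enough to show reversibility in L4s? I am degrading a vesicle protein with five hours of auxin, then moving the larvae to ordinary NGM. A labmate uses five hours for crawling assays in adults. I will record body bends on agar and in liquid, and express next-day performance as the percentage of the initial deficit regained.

That percentage assumes the worms are worst at transfer. Protein can remain depleted long afterwards, so a slowly responding behaviour may only begin failing as another rebounds.

Time each behaviour's decline under continuous auxin first, sampling roughly 1–24 hours with ages matched at testing. Use your own stage, since even the order of failure can differ from adults. Anything starting after five hours should look deceptively healthy at transfer. Follow both assays and protein abundance at transfer and on the next two days, and plot each against same-age controls in place of your percentage.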